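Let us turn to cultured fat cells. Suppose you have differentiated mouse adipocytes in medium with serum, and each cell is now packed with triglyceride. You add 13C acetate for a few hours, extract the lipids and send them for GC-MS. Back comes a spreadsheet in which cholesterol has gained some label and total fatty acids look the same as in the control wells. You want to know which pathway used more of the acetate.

Most people compare the enrichments and pick cholesterol, but that compares fractions with very different denominators. A spoonful of dye colours a glass of water and vanishes in a bath. Those fat droplets are the bath, and natural 13C, about one percent of carbon, means that the water was slightly tinted already. Nor does a big store prove a big input, because the fat may be old or imported.

So estimate how much tracer carbon might enter, and divide by the separately measured carbon in the pool. Is the answer near the scatter of your control wells? Then use carbon-14, which has essentially no background. Feed [1-14C]acetate, transesterify the extract, and separate methyl esters from sterols on a TLC plate. Divide the dpm in each band by the medium's dpm per nmol of acetate, and correct for time and cell number.

You now have retained acetate, though not synthesis from glucose. Your flat 13C result supplies only an upper bound, and checking the counts against it tells you whether dilution is a sufficient explanation.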